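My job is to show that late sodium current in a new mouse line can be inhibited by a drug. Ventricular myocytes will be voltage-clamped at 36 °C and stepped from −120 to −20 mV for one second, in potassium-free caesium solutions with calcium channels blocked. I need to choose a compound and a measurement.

A before-and-after comparison can mislead if the drug alters a second contributor to the signal. Mirin, used to stop degradation of reversed DNA replication forks, possibly encourages their formation too, confusing the count. Likewise, 30 µM ranolazine prolongs mouse action potentials, presumably through other currents, whereas the more selective eleclazine shortens them.

That explanation needs other currents to be flowing and shaping my readout. My solutions remove potassium and calcium currents, and the amplifier sets the voltage. There is no repolarization to distort.

So I'll use 30 µM ranolazine, which does inhibit late current. As usual, I'll subtract the sodium-free trace, integrate from 350 to 800 ms, divide by capacitance, and compare with baseline.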